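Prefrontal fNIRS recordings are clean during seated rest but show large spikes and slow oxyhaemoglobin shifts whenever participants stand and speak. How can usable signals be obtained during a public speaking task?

You are most likely seeing two artefacts. The spikes come from optodes shifting as the forehead and jaw move. The slow shifts are largely systemic, because standing changes blood pressure, speaking lowers CO2, and stress alters scalp blood flow. Motion correction alone won't remove those, so I would change the design first.

- Keep posture constant. Have participants stand for about five minutes before a standing baseline, or run everything seated, which still works as a stressor.
- Compare against speech. Use an easy, unevaluated speaking task of similar pace and duration. If the protocol allows, alternate 30 to 40 second blocks with pauses, since one long speech is hard to separate from drift.
- Secure the optodes. Use a snug cap, support the cables, and stay clear of the eyebrows and temporalis muscle.
- Add short channels at about 8 mm, at least one per side, to measure scalp signal. Record head acceleration, respiration and, ideally, end-tidal CO2 and continuous blood pressure.

For analysis, reject poorly coupled channels, convert to optical density, and apply TDDR or wavelet correction before filtering. Then fit a GLM with the short channels and physiology as regressors. Avoid the usual 0.01 Hz high-pass filter for a continuous five-minute speech, as it removes the sustained response. Report both haemoglobin species: activation typically raises oxyhaemoglobin and lowers deoxyhaemoglobin, whereas parallel changes suggest artefact.

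To find your main culprit, record two or three people standing silently, reading aloud while seated, raising their eyebrows, and clenching their jaw. Whichever reproduces the artefact tells you what to fix first. Slow shifts that also appear in the short channels are probably systemic.

Without short channels, you can remove the global component with PCA, at the risk of losing some cortical signal. If the speech data remain unusable, analyse the silent anticipation and recovery periods, which still capture stress with far less movement.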